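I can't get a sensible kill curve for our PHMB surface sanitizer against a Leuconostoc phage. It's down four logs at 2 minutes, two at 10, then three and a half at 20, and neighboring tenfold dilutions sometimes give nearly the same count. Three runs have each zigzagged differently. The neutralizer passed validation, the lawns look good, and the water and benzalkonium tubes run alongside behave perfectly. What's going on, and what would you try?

My best bet is that PHMB is clumping the phage. It's a polycation, so it can bridge particles and stick them to plastic. A clump gives one plaque but may break up unpredictably during dilution, which would explain both the zigzags and the similar counts at neighboring dilutions. Some of your apparent kill is therefore probably surviving phage. Neutralizer validation would miss this, because it usually adds phage to product that's already neutralized.

There's no established way to disperse these clumps, but I'd take one 10-minute exposure, neutralize it, and run three independent dilution series each with your usual diluent and with one containing about 0.5 M NaCl and 0.05% Tween 80. Give the latter sample 15 minutes of gentle mixing before diluting further, and treat the water control likewise to check that the phage tolerates it. Plate beyond the first dilution you expect to be blank. Then work through these in order:

- If counts rise and return to tenfold steps, aggregation is the likely answer. Make that recovery step routine once it holds across repeated time courses. If salt only partly helps, try a polyanion such as sodium polyanethol sulfonate in the neutralizer, and revalidate with phage and host.
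- If counts remain erratic, clumps may have persisted, or phage may be sticking to tubes and tips. Use low-binding polypropylene, change tips at every transfer, and set up a separate tube for each time point, neutralizing its entire contents. Substantial phage in a salt and Tween rinse of the emptied tube points to wall losses.
- If only the least dilute plates read low, residual PHMB may be suppressing plaques despite healthy lawns. This is less likely given your validation, but spiking those dilutions with about 100 PFU will tell you. A larger neutralizer volume is the fix.

Should it still misbehave, clean up the lysate by filtration and buffer exchange, since debris and medium components can precipitate with PHMB, or move to a steel carrier test with whole-coupon recovery.

I wouldn't average the three existing runs or quote the four logs. Report inactivation as not quantifiable, with aggregation suspected, and give the highest well-supported titer at or after your contact time as minimum survival. Expect the true kill at 10 minutes to be two logs or less.

Report a reduction in PFU only when counts scale with dilution and stop rebounding. Stable clumps can pass both checks, so before calling it kill, seek electron microscopy of treated and untreated phage. Intact clusters suggest aggregation, while empty heads or broken tails show destruction.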